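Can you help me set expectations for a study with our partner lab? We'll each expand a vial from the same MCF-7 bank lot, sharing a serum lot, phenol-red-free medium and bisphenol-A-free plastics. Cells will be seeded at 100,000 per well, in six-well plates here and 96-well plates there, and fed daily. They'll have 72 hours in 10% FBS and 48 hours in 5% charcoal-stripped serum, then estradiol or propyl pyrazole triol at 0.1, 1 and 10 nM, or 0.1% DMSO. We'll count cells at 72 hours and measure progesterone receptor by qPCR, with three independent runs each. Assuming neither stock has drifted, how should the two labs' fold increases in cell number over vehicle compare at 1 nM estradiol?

Picture a cell settling in each plate. In your six-well plate, it shares about 9.6 cm² with the others, at roughly 10,000 cells per cm², and has room to spread and divide. In your partner's 96-well plate, it lands on about 0.32 cm², at roughly 300,000 per cm². It is crowded from the moment it attaches.

It then spends three days in full serum and two in stripped serum, using up nutrients and acidifying a small volume between feeds. Daily feeding restores medium but provides no space. MCF-7 cells can pile up, but net growth slows and cells shed during changes. When estradiol finally arrives, your cell should still be able to divide in response, while theirs can bind the hormone but add few descendants. Progesterone receptor may still be induced there, so a positive qPCR would not validate the growth assay.

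Differences in handling, incubators or hormone washout could also shift the response. With shared cells, serum and plastics, though, these should be modest beside a thirtyfold difference in density.

I would expect a clearly larger fold increase in your lab, roughly 1.5- to 2.5-fold at 1 nM, with your partner's close to 1, even though the stocks are identical. Match the seeding by area, at about 3,300 cells per well in the 96-well plates, with similar medium depth, or both use six-well plates. Check in a pilot that the estradiol wells remain subconfluent through day eight.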